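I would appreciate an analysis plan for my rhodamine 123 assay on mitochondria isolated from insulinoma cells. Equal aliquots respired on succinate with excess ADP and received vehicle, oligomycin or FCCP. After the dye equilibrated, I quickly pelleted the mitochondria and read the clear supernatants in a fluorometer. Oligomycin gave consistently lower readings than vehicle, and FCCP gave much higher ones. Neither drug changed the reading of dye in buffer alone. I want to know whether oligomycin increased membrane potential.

A fall after oligomycin can mislead when the detector collects light from whole cells loaded with enough rhodamine 123 to quench. That reading assumes constant emission from the mitochondria, yet oligomycin can dim them without raising their potential. In such recordings, you would need to follow a nuclear area free of mitochondria.

You removed the mitochondria before measuring, so their brightness cannot enter your numbers. Less fluorescence in the supernatant means that more dye left with the pellet, and the ordinary uptake analysis applies.

1. Subtract the buffer blank and convert the readings to concentrations with a dye standard curve in the same buffer.
2. Calculate uptake as the concentration in a tube without mitochondria minus the sample concentration, multiplied by assay volume and divided by mitochondrial protein.
3. Use the FCCP tubes as the depolarized reference, and compare oligomycin with vehicle within each independent preparation.

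Greater uptake supports hyperpolarization, as expected when ATP synthase stops consuming the proton gradient. You can report that conclusion directly. Expressing it in millivolts would also require matrix volume and a correction for dye binding.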